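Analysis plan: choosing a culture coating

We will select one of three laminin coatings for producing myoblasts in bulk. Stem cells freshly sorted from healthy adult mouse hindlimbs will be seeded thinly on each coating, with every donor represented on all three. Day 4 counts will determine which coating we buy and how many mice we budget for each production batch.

Conventional isolation leaves dissociation-induced p38 and JNK activity unchecked, and its lower yield, survival and expansion would inflate our mouse budget. All preparations will therefore receive the inhibitors SB202190 (10 µM) and SP600125 (2.5 µM) from digestion through staining and sorting, reduced to one-tenth for harvest and washes. Substitutes are excluded, as the benefit may partly involve other targets. We will rank coatings by fold expansion within donors, buy the best, and budget mice as cells required divided by the product of yield per mouse and fold expansion.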